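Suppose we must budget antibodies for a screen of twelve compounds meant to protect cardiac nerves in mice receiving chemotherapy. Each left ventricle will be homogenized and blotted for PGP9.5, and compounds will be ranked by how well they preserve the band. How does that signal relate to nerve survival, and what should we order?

Homogenizing adds all sources together, so band = nerve protein + myocyte protein + the rest. Even in healthy mice, cardiomyocytes supply about three quarters of myocardial PGP9.5 (UCHL1). Halving the nerve contribution therefore removes at most about 0.5 × 25%, or an eighth, of the band. A drug that modestly raises myocyte expression could erase that drop. The sources need separating, and sections are the natural place to start. Budget for PGP9.5 and troponin T to co-stain every group, plus tyrosine hydroxylase. Call any blot total UCHL1, and rank compounds by sympathetic fiber area outside myocytes per myocardial area.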